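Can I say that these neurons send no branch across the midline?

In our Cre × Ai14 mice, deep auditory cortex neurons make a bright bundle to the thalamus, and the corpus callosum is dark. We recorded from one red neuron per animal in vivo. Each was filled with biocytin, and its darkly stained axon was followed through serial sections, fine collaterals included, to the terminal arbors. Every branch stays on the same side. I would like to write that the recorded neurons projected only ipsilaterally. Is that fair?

Best answer: Yes, go ahead and write that.

An empty callosum is misleading when the claim rests on the reporter cross alone. Relatively weak fluorescence can show a packed thalamic bundle while leaving thin, scattered axons invisible. The cross also labels both hemispheres, so arriving branches blend in with local ones. In that position, you would inject a strong Cre-dependent viral label on one side and search the opposite cortex before claiming absence.

Your evidence, however, comes from individual biocytin fills followed to their endings. The tdTomato only helped you choose the cells. You can see fine collaterals, so detection does not depend on axons being bundled together, and with one filled neuron per brain, the origin of each branch is clear. Viral tracing would add nothing to your description of these particular neurons.

Present the reconstructions in the usual way, give the number of cells and animals, and describe how you judged the fills complete. A suitable sentence is: "All reconstructed neurons had axons confined to the ipsilateral hemisphere."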